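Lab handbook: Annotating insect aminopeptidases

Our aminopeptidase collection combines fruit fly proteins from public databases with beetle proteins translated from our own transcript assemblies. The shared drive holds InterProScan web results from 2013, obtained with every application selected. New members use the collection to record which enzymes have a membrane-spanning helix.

Copying the archived calls could make anchored fly enzymes look soluble. The service then could omit helices for exact UniProt matches, probably because it returned stored results lacking licensed predictors. Novel beetle sequences would escape this.

1. Mark negatives from possible UniProt matches "undetermined", because selecting a predictor does not prove that it ran.
2. Run TMHMM and SignalP directly on all original sequences. This matters most, since it bypasses stored results. Keep the archived domains.
3. If limited to InterProScan, confirm that it includes the predictors and disable precalculated lookup. Failing that, break the match with one recorded conservative substitution in a copy, away from termini, hydrophobic segments and catalytic motifs. Renaming does nothing.
4. Submit a known UniProt membrane protein both unchanged and altered, because the evidence is limited and versions may differ. Helices appearing only after alteration confirm the problem.
5. Compare termini with homologs and transcripts, since truncation can remove anchors.
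6. Check N-terminal helices against SignalP, since they may be signal peptides.

Reserve "predicted soluble" for complete sequences demonstrably tested without finding an anchor.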